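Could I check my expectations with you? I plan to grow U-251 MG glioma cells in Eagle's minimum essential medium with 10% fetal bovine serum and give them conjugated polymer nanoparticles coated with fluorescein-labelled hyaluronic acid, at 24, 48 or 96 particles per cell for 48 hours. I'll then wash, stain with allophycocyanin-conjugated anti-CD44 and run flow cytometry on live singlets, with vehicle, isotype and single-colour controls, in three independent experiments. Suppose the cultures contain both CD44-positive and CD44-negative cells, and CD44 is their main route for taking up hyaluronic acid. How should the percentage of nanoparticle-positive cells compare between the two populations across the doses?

If CD44 is the main way in for hyaluronic acid, cells carrying it should bind and internalise the coated particles more efficiently. The negative cells will still collect some through nonspecific sticking and pinocytosis over 48 hours, so I wouldn't expect them to stay at zero.

I do wonder how well a line as heavily propagated as U-251 MG resembles a patient's tumour. But that would matter for a claim about patients, and you are comparing two populations in the same dish, with the same culture history and particle exposure. Drift in the line doesn't undo a comparison in which CD44 is already taken to be the main route. Fluorescein and allophycocyanin are also well separated, and your controls let you set both gates.

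So expect a higher percentage of nanoparticle-positive cells in the CD44-positive population at all three doses. It should climb from 24 to 48 to 96 particles per cell, levelling off if nearly all those cells become labelled, while the CD44-negative percentage rises more modestly and stays lower.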